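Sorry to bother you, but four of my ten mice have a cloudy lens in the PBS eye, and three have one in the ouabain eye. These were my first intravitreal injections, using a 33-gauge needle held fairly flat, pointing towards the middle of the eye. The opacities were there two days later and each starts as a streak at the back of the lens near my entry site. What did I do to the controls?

You almost certainly nicked the lens with the needle, which is very common in first injections. A posterior streak starting near the entry site is typical, and similar numbers in both groups point to technique rather than the PBS. The mouse lens fills most of the eye, so a flat needle aimed at the middle runs straight into it.

Next time, dilate the pupil with tropicamide and work under a microscope, with gel and a small coverslip on the cornea so you can see the tip. Make a shallow pilot hole just behind the limbus, then angle the needle about 45 degrees backwards, towards the optic nerve. Advance only about 1 mm, inject up to 1 µl slowly, wait 30 seconds and withdraw along the same line. A tubing sleeve makes a handy depth stop, and having someone else press the plunger keeps the tip still. Your 33-gauge is fine, but if hits continue, try pulled glass on a micromanipulator.

Practise first on fresh cadavers with dye, opening each eye to check that the lens is intact and the dye is in the vitreous. Aim for ten clean injections in a row.

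Opacities present at two days are unlikely to clear, unlike the brief clouding seen under anaesthesia. Exclude those seven eyes from the main analysis, because lens injury causes inflammation and promotes ganglion cell survival, as well as degrading OCT and ERG recordings. Check the other thirteen dilated for smaller tracks, and ask the vet to look at the affected mice, promptly if an eye is red, swollen or held shut. If your analysis is paired, count how many mice still have two clear eyes before ordering replacements.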